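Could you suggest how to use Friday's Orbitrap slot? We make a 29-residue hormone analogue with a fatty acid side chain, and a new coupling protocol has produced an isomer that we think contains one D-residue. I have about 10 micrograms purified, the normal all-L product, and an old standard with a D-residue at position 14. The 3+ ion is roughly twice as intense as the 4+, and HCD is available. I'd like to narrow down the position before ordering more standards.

Most people would isolate 3+, because it is brighter and its less mobile protons seem likely to preserve stereochemical effects. Unfortunately, it can fragment well while revealing nothing about the site. Expect 4+ to be more useful, but let your old standard decide, as the evidence comes from a single peptide.

Run that standard and the all-L product at both charges, taking about twenty spectra each at 20% normalised collision energy. Match b and y ions within 10 ppm, with charges kept apart, and express each as a fraction of the matched total. Subtract the all-L values and t-test the y²⁺ differences. Keep the precursor showing a gain around y15²⁺ or y14²⁺, and adjust the energy within 15–30% for contrast. Two all-L runs should cancel.

Only then run your isomer identically. If y(n)²⁺ gains most and is significant, order standards covering about three positions around 29 − n and 28 − n. If nothing rises, the residue could still be present, particularly near a terminus.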